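A summary can bury one component's response beneath another's indifference. I've been reading about people who feel that a stroked rubber hand is an extra hand of their own. Making it wrong-sided weakens ownership but spares the doubled touch, so averaged ratings barely move.

Likewise, a resistance gene may keep a virus-infected plant fairly green while its leaves curl as before. A single severity grade follows the curling and undersells the gene, whereas separate scores reveal the benefit.

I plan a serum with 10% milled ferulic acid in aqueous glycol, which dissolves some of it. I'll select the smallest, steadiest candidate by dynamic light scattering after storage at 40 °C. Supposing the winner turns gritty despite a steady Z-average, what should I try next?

My selection also uses one summary. The surviving nanoparticles would be my touch ratings or curled leaves, hiding a minority of growing crystals. I'd overestimate stability, and might respond by milling harder.

That could backfire. Azelaic acid grows needles behind acceptable scattering results, particularly when finely milled and warm, probably as small crystals dissolve into larger ones. I can only suspect this of ferulic acid.

I'll first examine every candidate undiluted at 200× and 500×, fresh and after ten warm days. If crystal growth is responsible, I should see it. I'll reject batches with needles over 2 µm before ranking, and if none survives, try gentler milling and more stabilising polymer.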